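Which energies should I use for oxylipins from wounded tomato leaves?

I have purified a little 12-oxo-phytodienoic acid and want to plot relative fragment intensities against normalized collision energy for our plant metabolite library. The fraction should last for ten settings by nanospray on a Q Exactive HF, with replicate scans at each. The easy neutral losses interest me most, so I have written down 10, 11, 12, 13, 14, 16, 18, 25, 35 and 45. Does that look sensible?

Seven of your ten settings may return the same spectrum. The HF accepts normalized collision energies down to 10, but for small lipid ions like yours, the proportions often stay level until roughly 18. Your jump from 18 to 25 would then skip the early changes you care about.

That number comes from lipid mediator standards on a single instrument, so test it on your plant compound. Record 10, 18 and 20 before anything else. Should 10 and 18 disagree by more than the replicates do, intermediate settings are worth having. Should all three agree, keep stepping upward until the spectrum moves. If only 20 stands apart, finish with 19, 22, 24, 26, 29, 34 and 42.

For the library, express each ion as a fraction of its scan's total and fit it separately, omitting the point at 10. Keep that spectrum as a measured record of the level region, and draw fitted lines only above the energy where the region ends. An easily lost neutral is no reason to skip the check, because fragile ions can show the same plateau.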